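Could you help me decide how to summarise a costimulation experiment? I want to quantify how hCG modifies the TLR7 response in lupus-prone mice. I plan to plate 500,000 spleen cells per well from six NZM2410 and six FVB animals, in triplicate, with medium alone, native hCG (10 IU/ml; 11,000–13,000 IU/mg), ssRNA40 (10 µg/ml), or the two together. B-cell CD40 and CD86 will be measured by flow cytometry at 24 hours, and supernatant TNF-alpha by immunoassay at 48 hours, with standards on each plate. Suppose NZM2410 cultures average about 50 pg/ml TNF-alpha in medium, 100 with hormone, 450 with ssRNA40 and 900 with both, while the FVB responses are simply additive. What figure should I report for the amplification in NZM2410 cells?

I'd start by removing the 50 pg/ml baseline. The hormone alone adds 50 and ssRNA40 alone adds 400, so independent, additive responses would give 500 pg/ml in total. The observed 900 exceeds that by 400. Put another way, ssRNA40 adds 800 pg/ml when hormone is present and 400 when it is absent.

I do wonder whether something in the native preparation, particularly endotoxin, could be responsible. At the stated specific activity, 10 IU/ml is about 0.8 µg/ml of highly purified hormone. As a rough illustration, contamination at 0.1 endotoxin unit per microgram would deliver about 8 pg/ml of endotoxin, which is a weak stimulus for doubling a strong TLR7 response. A dirtier lot could matter, and additivity in FVB doesn't exclude that, because the strains could differ in sensitivity. Still, the purity and small effect of hormone alone give me little reason to favour contamination. An endotoxin assay or recombinant hCG comparison would secure the attribution, and neither would change the arithmetic for this preparation.

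I also need to consider the scale. The hormone doubles TNF-alpha both from 50 to 100 and from 450 to 900, so the response is greater than additive but exactly multiplicative. An interaction test on logged concentrations would therefore show nothing in NZM2410. Since additivity is the comparison being made with FVB, I'd state that reference explicitly and calculate the interaction in pg/ml for each mouse.

I'd report that native hCG amplifies the ssRNA40-induced TNF-alpha response about twofold in NZM2410 cells, calculated as (900 − 100)/(450 − 50). Alongside it I'd give the excess over additivity, about 400 pg/ml, with confidence intervals from the six animals. The corresponding FVB values would be about onefold and zero. CD40 and CD86 need their own summaries, since this figure describes TNF-alpha from whole spleen cultures.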